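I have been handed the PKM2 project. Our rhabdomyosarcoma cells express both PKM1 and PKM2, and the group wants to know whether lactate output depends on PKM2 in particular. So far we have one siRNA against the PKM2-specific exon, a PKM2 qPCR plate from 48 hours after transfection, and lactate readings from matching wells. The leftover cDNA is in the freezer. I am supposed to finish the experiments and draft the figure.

My figure needs a PKM1 bar, and I cannot just draw it at 100%. An siRNA matching one isoform often reproducibly raises or lowers its sibling, usually by less than the target changes. The direction depends on the siRNA, so I should expect a skewed ratio and measure it each time.

I will order three more siRNAs and transfect all four separately, in three independent rounds. I also need a non-targeting control, a second control transfection to gauge noise, a PKM1 knockdown and a pool against both isoforms.

Every sample gets qPCR for PKM2, PKM1 and a shared exon. Using 2^(−ΔΔCt), I will report PKM2 as T, PKM1 as S, and T/S. I will believe a PKM1 shift if it recurs and exceeds control variation. That alone will not disqualify an siRNA, provided PKM2 falls both absolutely and relative to PKM1. Roughly equal falls would mean whole-gene knockdown.

Then I will plot lactate against all three values. My case is strongest if the effect persists whichever way PKM1 moves and differs from PKM1 knockdown. Otherwise, I must leave sibling and off-target explanations open.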